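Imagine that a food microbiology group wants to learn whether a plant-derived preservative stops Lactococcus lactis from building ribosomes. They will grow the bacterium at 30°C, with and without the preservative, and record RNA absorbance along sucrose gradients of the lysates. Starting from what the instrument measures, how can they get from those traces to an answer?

The detector reports how much absorbing material sediments at each rate, without revealing how it arose. An extra peak therefore need not reflect an attack on assembly. Indeed, the cell-wall drug vancomycin gives an unexplained particle near 40S, where large-subunit precursors run. That is known only in E. coli in LB at 15°C, so the group must check Lactococcus directly.

This calls for vehicle, a cell-wall inhibitor and a translation inhibitor alongside the preservative, at equal multiples of minimum inhibitory concentrations measured at 30°C. Because profiles change with exposure, they should add [14C]-uridine at dosing and read label and absorbance early and after one untreated doubling. If the wall inhibitor shares a peak, location cannot establish specificity then, although earlier samples may help.

Identity requires other measurements. A precursor should contain more unprocessed rRNA than matching vehicle fractions, lack late proteins and, if productive, mature after washout. These properties aren't proven to exclude a particle like vancomycin's, and failure to mature is inconclusive.

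The group should attribute the preservative's action to assembly only if controls, composition and washout agree and translation remains intact.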